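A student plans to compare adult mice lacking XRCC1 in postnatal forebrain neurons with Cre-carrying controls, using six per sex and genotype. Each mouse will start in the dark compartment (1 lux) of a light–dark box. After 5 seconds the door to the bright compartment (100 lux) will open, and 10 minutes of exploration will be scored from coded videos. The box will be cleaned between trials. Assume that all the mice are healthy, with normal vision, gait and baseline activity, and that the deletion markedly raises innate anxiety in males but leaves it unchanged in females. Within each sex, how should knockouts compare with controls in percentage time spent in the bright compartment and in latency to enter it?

The light–dark box sets a mouse's drive to explore against its aversion to bright, exposed space. With vision, gait and baseline activity normal, greater innate anxiety should show up as avoidance of the bright side. Starting in the dark also makes latency easy to interpret, because it measures willingness to emerge, without the freezing or escape behaviour that complicates a start in the light.

One question is whether 100 lux is aversive enough, since many protocols use several hundred. It would have to be so mild that even anxious mice treated the two sides alike. That is unlikely with a hundredfold contrast against a 1 lux refuge, and moderate lighting helps here by keeping controls exploring, which leaves room to detect a decrease.

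The other concern is that opening the door after only 5 seconds could let handling affect latency, with an occasional mouse darting out or pausing. This would have to dominate most trials to erase a marked anxiety difference. More probably it will add some scatter to latency and have little effect on time accumulated over 10 minutes. Any mouse that never enters should be kept in the analysis, with zero bright time and a latency censored at 600 seconds.

You should expect male knockouts to spend a lower percentage of time in the bright compartment and to take longer to enter it than male Cre controls. Female knockouts should resemble female controls on both measures, apart from sampling variation. Percentage time will probably be the cleaner readout, and with six per group the noisier latency difference could miss significance even while pointing in the expected direction.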